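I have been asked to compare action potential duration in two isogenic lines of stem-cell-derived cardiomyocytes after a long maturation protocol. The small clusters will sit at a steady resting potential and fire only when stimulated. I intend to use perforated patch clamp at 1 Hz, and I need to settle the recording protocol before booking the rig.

An action potential's duration depends on the conditions under which it is triggered. In immature, self-beating clusters, pacing can conceal a difference between lines, so I would normally analyse spontaneous beats first. Mine will be quiescent, leaving no such beats to analyse, and paced recording is the right measurement.

I will use 3 ms pulses at 1.2–1.3 times threshold, wait for duration to settle, and average at least ten consecutive beats. I will report duration at 90% repolarisation and the fraction captured. I am booking the rig for 1 Hz as planned.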